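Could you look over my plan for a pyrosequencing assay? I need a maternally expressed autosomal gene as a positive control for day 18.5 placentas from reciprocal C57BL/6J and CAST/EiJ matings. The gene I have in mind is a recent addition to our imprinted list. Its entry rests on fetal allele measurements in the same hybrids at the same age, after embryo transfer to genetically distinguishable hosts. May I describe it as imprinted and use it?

A hasty review would strike this gene off for being new, autosomal and maternal, and would cost you a sound control. That suspicion belongs to candidates supported only by bulk placenta from ordinary pregnancies. There, the mother's own transcripts look like maternal expression in both cross directions, and in late mouse placenta doubtful calls survive even after correction against maternal tissue.

Your gene's entry rests on embryo transfer. The uterine cells and maternal blood belonged to a host whose alleles could be told apart, so the bias has already been traced to fetal transcripts. The strains and stage also match yours.

Set up the assay as usual. Choose a transcribed variant that separates the strains, and check for unequal amplification using hybrid genomic DNA from the embryo, which should read 1:1. Measure placental cDNA in both cross directions. Then take the CAST allele fraction with a CAST mother minus that with a CAST father, expecting a clearly positive value.

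Describe the gene as imprinted and use it as your positive control.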